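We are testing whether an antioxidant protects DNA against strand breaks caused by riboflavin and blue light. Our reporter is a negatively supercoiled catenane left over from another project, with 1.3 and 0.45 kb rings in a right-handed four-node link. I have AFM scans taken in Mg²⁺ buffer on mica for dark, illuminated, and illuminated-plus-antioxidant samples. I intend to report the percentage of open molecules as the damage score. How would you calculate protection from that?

Calibrate the direction of your score first, because damage may make this reporter look less open. Adsorption with Mg²⁺ strips most plectonemic crossings from small supercoiled DNA. What remains is shaped by the right-handed link, which encourages a positive loop in the large ring. Negative supercoiling suppresses that loop, whereas a nick lets it form and gather the crossings. This mechanism is tentative, and the behavior is known only for a geometry close to yours.

Scan supercoiled and nicked unlinked plasmids in your buffer to verify that few plectonemes persist. Then scan intact and enzymatically nicked reporter, both checked on a gel, expecting more clusters after nicking.

Sort every molecule by its crossing regions and their branches into clustered, open, taut, bow-tie or unclassified. Retain the untraceable ones, since they may carry much of your signal, and tally linear DNA and released rings separately.

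If the standards separate clearly, let C be the clustered fraction and estimate protection as (C_light − C_antioxidant) / (C_light − C_dark). Use a light dose that leaves some reporter intact.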